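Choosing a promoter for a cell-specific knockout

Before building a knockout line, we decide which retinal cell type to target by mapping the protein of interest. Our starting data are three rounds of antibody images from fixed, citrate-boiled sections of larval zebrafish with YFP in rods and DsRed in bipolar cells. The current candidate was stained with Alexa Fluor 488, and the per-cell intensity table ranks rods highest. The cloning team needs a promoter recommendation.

Recommending a rod promoter from this table could commit months to deleting a gene in cells that never express it. YFP and DsRed may persist through boiling and lithium borohydride, so the rods' entire score could be YFP. Mark rods as undetermined. Signal in reporter-free cells may stand if the antibody is validated.

1. Establish what survives. Record unstained sections before and after the exact treatment, using staining exposures and a treated non-transgenic sibling as background. Support for persistence is qualitative and limited to a few lines, and other groups' findings are mixed.
2. Restain the candidate in far-red. This matters most. Leave 488 and 555 to the reporters in all rounds unless step 1 shows complete quenching. Staining non-transgenic siblings also removes the ambiguity.
3. If you substitute a GFP line that does quench, reuse green. Save anti-GFP for the final round, as that boosted label can be hard to erase.
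4. Verify removal of each dye by imaging between rounds, because leftovers inflate the next score. Give CoraLite dyes 30 minutes in 1–2 mg/ml lithium borohydride under white light. Expect this only to reduce Alexa Fluor 488 and 647. For resistant Alexa Fluor 555, use 20–30 minutes in 60°C citrate.
5. Schedule faint targets first and stubborn labels last, so that residue cannot swamp weak staining. With same-host primaries, switch to direct conjugates after round one, since later secondaries would bind earlier antibodies.
6. Register on DAPI, which persists, so that measurements stay attached to the correct cells.
7. Run a no-primary slide from the double-reporter line, because wild-type tissue cannot expose reporter fluorescence.
8. Rebuild the ranking. Recommend a rod promoter only if rods show primary-dependent staining in far-red or in non-transgenic fish.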